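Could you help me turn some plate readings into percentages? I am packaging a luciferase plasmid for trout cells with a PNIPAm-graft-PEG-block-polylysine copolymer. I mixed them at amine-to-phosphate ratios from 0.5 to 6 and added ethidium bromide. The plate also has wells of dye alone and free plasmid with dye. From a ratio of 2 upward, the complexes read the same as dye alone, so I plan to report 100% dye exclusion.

Rerun the plate with a DNA-free polymer-plus-dye blank for every polymer concentration, treated exactly like its sample. Copolymers like yours can quench ethidium by about a quarter on their own, so the true background may lie below dye alone, and your apparent zero could hide substantial accessible DNA.

Calculate relative dye accessibility as 100 × (sample − matched blank)/(free plasmid with dye − dye alone), and subtract that from 100 for exclusion. Evidence for the size of the quenching is preliminary, so rely on your own blanks before quoting any percentage.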